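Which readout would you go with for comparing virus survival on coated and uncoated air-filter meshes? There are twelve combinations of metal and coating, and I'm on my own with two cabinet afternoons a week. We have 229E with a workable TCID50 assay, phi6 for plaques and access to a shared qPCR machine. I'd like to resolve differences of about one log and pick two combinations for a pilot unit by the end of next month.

I'd screen all twelve with phi6 plaques, then confirm the best three or four with 229E. Phi6 is enveloped, reads overnight and should resolve one log comfortably. Skip qPCR for ranking, because it also detects inactivated virus.

- Spend the first week checking recovery and neutralisation, and choosing a contact time that separates the meshes. Try 15 minutes, one hour and two hours.
- Put about 10⁷ PFU in 10 µL on 1 to 2 cm squares, supported so that liquid can't wick onto the dish. Keep humidity and inoculum medium constant, since both strongly affect phi6.
- Test six combinations per afternoon with their uncoated metals, time-matched plastic dishes to measure natural decay, and time-zero recoveries. Three weeks gives three independent runs, ideally with duplicate pieces.
- Vortex each piece in 2 to 5 mL of a validated neutralising broth, avoiding detergents that damage phi6. Spot dilutions to save plates, and incubate at about 25 °C.
- Keep the last two weeks for 229E, with eight wells per dilution, cytotoxicity controls and plastic again, since a metal's effect varies with the virus. Allow five to seven days for reading.

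Rank by surviving titre as well as reduction, because an active bare metal can make a good coating look ineffective. Copper alloys are the usual culprits, but even stainless mesh may cut coronavirus recovery during long wet contact, so keep to short, uncovered exposures and check that bare mesh stays close to plastic before dismissing a coating. If phi6 dies on drying even on plastic, go straight to 229E with fewer replicates for the screen. Break ties on pressure drop and coating shedding.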